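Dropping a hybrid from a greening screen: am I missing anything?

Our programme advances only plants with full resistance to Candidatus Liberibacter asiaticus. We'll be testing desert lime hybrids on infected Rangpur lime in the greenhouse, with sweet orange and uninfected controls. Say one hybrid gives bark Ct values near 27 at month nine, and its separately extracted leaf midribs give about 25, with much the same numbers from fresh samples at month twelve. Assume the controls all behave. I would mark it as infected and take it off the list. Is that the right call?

Yes, take it off the list.

The case in which a positive result misleads in these screens is a signal confined to the stem. Oceanian scions on infected Rangpur lime can have positive bark, even at the shoot tip, while their leaves and forced regrowth stay negative and their budwood does not transmit. A plant like that is worth keeping. Your hybrid would have positive midribs, extracted apart from the bark, on two sampling dates. Reproducibly positive leaves rule out full resistance, whatever accounts for the DNA in the stem.

So the ordinary scoring routine applies, using the data you would already have.

1. Log the control results with the run. You've stipulated that sweet orange is positive and uninfected material is negative, so the plates can be read as they stand.

2. Apply the usual thresholds. For 16S qPCR on 100 ng of DNA, a Ct up to 34 is positive, one between 34 and 36 is suspect, and one above 36 is negative. Midribs at 25 are about nine cycles inside the positive range.

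3. Enter each tissue and date on its own line. The month-twelve samples are fresh collections, so they already supply the replication for the month-nine result.

4. Record the hybrid as "leaves infected, not fully resistant", citing the midrib values as the basis. The bark values simply agree with them.

5. Close its testing schedule. Following leaves to 24 months, grafting budwood onto healthy sweet orange and cutting back for regrowth are how you classify a candidate whose leaves remain negative. No outcome from them could restore this one to a list that requires full resistance.

Drop the hybrid at month twelve and give its bench space to the next candidate.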